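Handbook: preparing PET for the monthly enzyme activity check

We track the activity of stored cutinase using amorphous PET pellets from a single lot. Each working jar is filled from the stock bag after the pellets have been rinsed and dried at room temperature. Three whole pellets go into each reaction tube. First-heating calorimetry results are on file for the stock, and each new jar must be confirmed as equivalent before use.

1. Use the ordinary crystallinity comparison. Ground PET needs more scrutiny, because milling can make mobile amorphous material rigid and less degradable without crystallizing it. These pellets stay whole and unheated, so that cause is absent.
2. Scan three samples from the jar, using the first heating because it reflects their stored condition.
3. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy and divide by 140 J/g. The subtraction excludes crystals grown in the instrument.
4. Approve the jar if crystallinity matches the stock within replicate scatter, since nothing in its handling calls for further tests.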